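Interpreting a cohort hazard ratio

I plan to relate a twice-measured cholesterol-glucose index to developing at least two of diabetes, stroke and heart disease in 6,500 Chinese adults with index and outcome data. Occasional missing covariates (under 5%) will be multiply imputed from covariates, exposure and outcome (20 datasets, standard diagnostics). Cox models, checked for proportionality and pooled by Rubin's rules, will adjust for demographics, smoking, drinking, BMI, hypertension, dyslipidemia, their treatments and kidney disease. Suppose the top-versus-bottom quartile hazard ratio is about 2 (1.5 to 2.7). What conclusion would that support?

A Cox model compares the rate of new events among people still at risk, holding the listed covariates constant. Multiple imputation keeps participants with incomplete covariates in that comparison, and Rubin's rules carry the added uncertainty into the confidence interval. Imputation could mislead if missingness depended on the unrecorded values, but with under 5% missing, and both exposure and outcome informing the imputations, that is very unlikely to create a twofold association.

The result would support the conclusion that adults in the top quartile of the index develop cardiometabolic multimorbidity at about twice the rate of those in the bottom quartile, after adjustment for the listed factors. The data would be compatible with a rate roughly 1.5 to 2.7 times as high.

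This makes the index a marker of higher risk in this population, as is biologically reasonable given that glucose also defines diabetes, one of the component diseases. Because the study is observational, the finding is an association and does not measure the benefit of lowering the index.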